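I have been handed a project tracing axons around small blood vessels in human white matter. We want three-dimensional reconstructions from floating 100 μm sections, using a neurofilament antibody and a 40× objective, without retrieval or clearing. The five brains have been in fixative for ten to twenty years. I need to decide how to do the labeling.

A reconstruction assumes that the label gets everywhere, yet mine must enter a dense slab from outside. When passage is restricted, whatever lies furthest in responds least, and delivery gets mistaken for biology. I remember that a water-dissolved inhibitor of BMP signaling reportedly has much less effect on zebrafish embryos left in their egg envelopes. The envelope probably limits access, making the pathway seem unimportant.

For me, the outer layers of heavily fixed tissue would be the envelope. Axons running inward could vanish from view, and I might record them as short or broken. I cannot strip those layers away, but shallow neurofilament staining in old brain is known often to improve with fresh antibody. Whether that overcomes depletion or slow diffusion is unsettled.

I will therefore use three successive 72-hour primary incubations, shaking at 4 °C, making up a new 1:250 solution each time, and then two of secondary for two hours each. Before any labeling, the sections will get 18–24 hours of ultraviolet light to reduce the autofluorescence that obscures fine fibers. I will start tracing once stacks from the longest-fixed brain show no drop in signal at mid-depth.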